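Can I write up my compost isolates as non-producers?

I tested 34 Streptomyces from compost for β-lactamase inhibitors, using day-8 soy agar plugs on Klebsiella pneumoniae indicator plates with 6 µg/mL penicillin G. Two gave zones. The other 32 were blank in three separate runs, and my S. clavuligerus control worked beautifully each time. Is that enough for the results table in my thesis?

Best answer: Retest at 60 µg/mL first. At 6 µg/mL, a partly inhibited β-lactamase can probably still protect the lawn, so a modest producer may look blank every time. S. clavuligerus makes so much clavulanic acid that it passes even when the assay is insensitive.

Prepare three 100 mL portions of seeded agar and add 0, 10 and 100 µL of 60 mg/mL penicillin G, giving 0, 6 and 60 µg/mL. Run all 34 isolates on each. Sterile plugs should give no clearing, and the top dose must support a confluent lawn. Otherwise, use the highest dose that does.

An isolate that clears only at 60 is a candidate with weaker or less abundant inhibitor. One that clears without penicillin makes an antibiotic, which your two existing hits could also be doing. Confirm candidates using methanol extracts in a nitrocefin assay with a solvent control.

List the remaining blanks as "not detected," with medium, age and doses. Support for 60 is limited, so only the retest will tell you whether your table changes.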